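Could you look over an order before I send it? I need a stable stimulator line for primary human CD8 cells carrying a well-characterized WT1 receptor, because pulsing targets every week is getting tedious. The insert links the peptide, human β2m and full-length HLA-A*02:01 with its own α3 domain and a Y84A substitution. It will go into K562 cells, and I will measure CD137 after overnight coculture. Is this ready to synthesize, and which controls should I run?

Yes, order it as drawn. Y84A would give me pause in a single-chain trimer that combined mouse β2m with an HLA-A2/H-2Kb chimeric heavy chain, since that combination can go entirely unrecognized by a good TCR. Your β2m and all three heavy-chain domains are human. That makes yours a conventional trimer, in which Y84A is an established way to let the linker leave the groove.

1. Order a second insert that differs only in carrying an irrelevant HLA-A2-binding peptide.
2. Transduce K562 with each, stain for HLA-A2, and sort the two lines to similar surface levels.
3. Culture your T cells overnight with both lines and with parental K562 at several cell ratios. Include T cells lacking the introduced receptor.
4. Run your usual pulsed targets alongside as the positive control.
5. Bank the line once CD137 induction proves to depend on both the WT1 peptide and the receptor.

Because the peptide is supplied already attached, these stimulators will not tell you whether leukemia cells process it naturally.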